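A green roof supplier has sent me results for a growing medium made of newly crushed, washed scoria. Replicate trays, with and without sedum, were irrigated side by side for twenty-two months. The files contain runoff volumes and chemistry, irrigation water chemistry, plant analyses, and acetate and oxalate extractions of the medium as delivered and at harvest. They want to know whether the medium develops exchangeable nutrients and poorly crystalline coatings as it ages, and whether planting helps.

I should judge the planted trays against the bare trays and report the extractions simply as amounts recovered by each reagent. The delivered medium cannot serve as a fixed background. Newly crushed volcanic rock can be more extractable than the same rock after long irrigation, despite washing, probably because fines and fresh fractures dissolve easily and are gradually spent. Harvest minus delivery would understate any coatings and might come out negative.

First, I need to verify that both dates used the same extraction procedure. For each element, I subtract the reagent blank molarity from the extract molarity, multiply by extract volume, and scale by tray dry mass over subsample dry mass to get moles per tray.

Second, I put delivery and harvest values next to each other. I will describe the gap as a net change in extractability and explain that a decline does not rule out precipitation.

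Third, I calculate planted minus bare at harvest, with uncertainty from the replicates. Those trays share an irrigation history, so this answers the planting question in relative terms.

Fourth, I total the runoff export, deduct inputs and add sedum uptake. That is a floor on nutrient release. Folding in a negative extraction change would erase nutrients that demonstrably left the rock.

Fifth, I check the first months of runoff for a flush of solutes, as expected if reactive surfaces were being consumed. Medium collected after such a flush might make a better future baseline, but the idea is untested and would overlook anything deposited earlier.

Sixth, I request grains for microscopy and compare the extract element ratios with those of the scoria's glass and minerals. A saturation calculation alone cannot establish coatings.

Unless those checks support new phases, the supplier will hear that coating formation is unresolved, and that the harvest pools only cap how much secondary material these extractions recover.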